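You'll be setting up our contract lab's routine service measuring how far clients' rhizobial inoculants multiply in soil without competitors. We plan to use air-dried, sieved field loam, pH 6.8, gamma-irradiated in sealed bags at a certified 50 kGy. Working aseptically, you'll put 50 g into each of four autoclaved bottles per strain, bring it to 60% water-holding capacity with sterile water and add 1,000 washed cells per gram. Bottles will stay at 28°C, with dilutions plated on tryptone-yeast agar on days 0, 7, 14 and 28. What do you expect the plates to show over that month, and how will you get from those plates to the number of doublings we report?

Moist loam at pH 6.8 and 28°C suits most rhizobia, and irradiation and rewetting release carbon from the killed biomass. Washing removes nutrients carried over with the inoculum, so growth should reflect what the soil supplies. My rough expectation is a rise from 10³ to between 10⁷ and 10⁹ CFU per gram, followed by a plateau or mild decline. Fast growers should level off by day 7, and slow growers nearer day 14. Weekly sampling will miss the maximum growth rate, but you are reporting the extent of growth.

The calculation assumes that the colonies belong to the client's strain. Tryptone-yeast agar is nonselective, and even a few surviving soil bacteria could multiply to the same plateau. A certified 50 kGy usually sterilizes soil, but the certificate establishes dose, and microbes are more resistant in dry soil. Each bottle initially held billions of organisms, so even a very large kill need not leave zero. Survivors would be invisible on day 0 and could later both compete and inflate the count. I would therefore incubate and plate uninoculated, rewetted bottles alongside each soil batch, rejecting the batch if they show growth.

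The baseline also needs care. Spreading 0.1 mL of a tenfold soil suspension gives only about ten colonies on day 0, so I would spread a full millilitre across five plates to count about a hundred.

For each bottle, I would convert counts to CFU per gram of dry soil, using plates with 30 to 300 colonies at later dates, and calculate log₂(Nₜ/N₀). I would report the mean and spread of the four bottles at each date as net population doublings, since plating cannot reveal divisions offset by death. Reaching 10⁸ represents about 17, within an expected range of 13 to 20. Provided the uninoculated bottles stay blank through day 28, there is little risk of crediting the inoculant with another organism's growth.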